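A DNA repair researcher would naturally assume that more peroxide means more light from a luciferase sensor of damage signalling. At customary high doses, though, the light falls while the signalling polymer is still present. Peroxide possibly interferes with the luciferase readout by oxidation.

A microscopist might similarly expect blue light, which generates peroxide in yeast, to brighten a red peroxide sensor. Under continuous illumination the sensor fades instead, because bleaching outweighs its response. In both cases, what is done to the sample also affects the means of observing it.

**Exercise**

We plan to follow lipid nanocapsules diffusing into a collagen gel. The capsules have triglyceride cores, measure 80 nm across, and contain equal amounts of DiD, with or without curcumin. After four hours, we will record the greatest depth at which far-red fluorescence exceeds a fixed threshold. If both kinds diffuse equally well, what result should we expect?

**Solution**

Cargo and tracer occupy one small core, so the comparison may alter the tracer itself. Whenever a reporter is weakened, the process it follows is understated. Curcumin is in the position of the peroxide or blue light, and DiD in that of the sensors. Fainter capsules would drop below threshold nearer the surface, falsely suggesting that loading hinders penetration.

There are grounds to suspect this outcome. In perfluorocarbon/olive oil droplets, curcumin lowers DiD fluorescence although their absorption peaks are over 200 nm apart, whereas the close homologue DiR is essentially unchanged. The cause is unknown and the evidence narrow, so nanocapsules need their own test.

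For each dye, prepare loaded and empty capsules with the same oil content and processing. Read triplicate twofold dilutions to 1:16 at constant gain, using 644/665 nm for DiD and 750/780 nm for DiR. Choose a dye whose blank-corrected brightness is unchanged by loading, within batch variation. Failing that, calibrate each formulation and set the thresholds at equal capsule concentrations.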